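An antibody in the culture medium catches von Willebrand factor just as it leaves an endothelial cell, and pins it there. Add an actin-disrupting drug, and secretory granules increasingly fuse into one another, probably because membrane retrieval stalls. Labelling after fixation reveals that the drug alone does little.

I note the wider point that binding a molecule while it is at work can change its fate, and that giving every group the label doesn't cancel this.

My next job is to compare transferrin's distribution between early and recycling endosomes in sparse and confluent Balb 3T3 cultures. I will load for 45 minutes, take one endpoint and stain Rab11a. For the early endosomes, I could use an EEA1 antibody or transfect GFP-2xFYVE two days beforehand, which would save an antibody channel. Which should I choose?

This time the antibody is the harmless reagent, because it meets only fixed cells. It is the expressed probe that catches a molecule at work, namely PI3P. Transferrin would collect in swollen early endosomes at both densities, and I would underestimate the recycling compartment's share, perhaps flattening a real difference. Nor does the probe need a second treatment to do its damage.

I will use EEA1. Expressed 2xFYVE can reproduce Vps34 inhibition, leaving Rab11a in peripheral dots with no pericentriolar cluster. I couldn't validate it with a release curve, which stays normal, or rescue it just by selecting weak expressers. So I will leave both cultures untransfected, fix after loading, and calculate three-dimensional Manders overlap of transferrin with EEA1 and Rab11a. Roughly 40% overlap with Rab11a is my guide to an ordinary, undisturbed culture.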